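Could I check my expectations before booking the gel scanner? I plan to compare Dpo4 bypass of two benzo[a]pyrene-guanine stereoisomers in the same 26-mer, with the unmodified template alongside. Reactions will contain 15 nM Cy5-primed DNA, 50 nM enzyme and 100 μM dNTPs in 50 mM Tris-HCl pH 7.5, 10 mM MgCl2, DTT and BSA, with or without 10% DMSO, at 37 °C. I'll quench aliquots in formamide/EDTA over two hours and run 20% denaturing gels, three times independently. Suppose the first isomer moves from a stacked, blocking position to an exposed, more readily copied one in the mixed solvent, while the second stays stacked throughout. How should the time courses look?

The scanner sees only Cy5 on primers of different lengths, so it reports where synthesis pauses and how much gets through. A stacked adduct should pile up signal just before or opposite the lesion, and easier copying should drain those bands into longer products. The adduct's position is an inference from that pattern.

Could DMSO give the same signal without moving anything? It can change Dpo4's binding or speed and loosen the duplex, but 10% is a modest challenge for this thermostable enzyme at 37 °C. To mimic your prediction, it would have to accelerate bypass of one isomer substantially while doing little for the other in an identical sequence. A general effect should instead shift both adducts, and probably the unmodified template, in the same direction. Mild inhibition could shrink the gain, but is unlikely to erase relief of a strong block. If there were no repositioning, I would expect similar stalls in both solvents, with any rate changes roughly shared across templates.

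Saturation could hide that comparison. With enzyme in excess, the unmodified primer may be fully extended within minutes in either solvent, concealing a rate difference. Aliquots at roughly 15, 30 and 60 seconds and at two and five minutes will cover that.

On your premise, the unmodified template should reach full length quickly, with or without DMSO. The first isomer should stall strongly in plain buffer, whereas in DMSO its stall bands should clear sooner and bypass products should accumulate faster, though still more slowly than on unmodified DNA. The second should remain stalled, with similarly slow bypass in both solvents. Plot all products beyond the lesion as a fraction of total lane signal, and compare each template's rate with and without DMSO. A selective gain for the first isomer would support your model, so go ahead and book the scanner.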